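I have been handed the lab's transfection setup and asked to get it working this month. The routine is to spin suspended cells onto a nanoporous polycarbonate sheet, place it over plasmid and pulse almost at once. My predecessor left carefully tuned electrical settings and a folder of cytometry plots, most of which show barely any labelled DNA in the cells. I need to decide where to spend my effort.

Plots like these probably arise when cells land on pores without adhering quickly enough to seal them, letting current leak around each cell. I cannot assume that the spin makes all surfaces equivalent. Bare polycarbonate, polyvinylpyrrolidone and even fibronectin can leave delivery very low on this timescale.

So I will leave the pulses alone and request about 12 nm of alumina by atomic layer deposition at 90 °C. I expect a large gain, but that knowledge comes from INS-1 cells alone. I will check immediate uptake on coated and existing sheets at our real delay.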